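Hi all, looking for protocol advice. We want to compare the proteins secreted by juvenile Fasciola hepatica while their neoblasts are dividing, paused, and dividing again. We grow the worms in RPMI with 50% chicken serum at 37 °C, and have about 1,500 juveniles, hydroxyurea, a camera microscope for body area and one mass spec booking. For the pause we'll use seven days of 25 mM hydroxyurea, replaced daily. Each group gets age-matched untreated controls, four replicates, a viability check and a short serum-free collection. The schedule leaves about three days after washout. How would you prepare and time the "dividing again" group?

Seven days in 25 mM hydroxyurea followed by three days without it gives a group of washed worms. Are those necessarily worms whose neoblasts are dividing? Hydroxyurea's inhibition of nucleotide supply is reversible, but a cell stalled in S phase for a week may suffer replication fork collapse and die or arrest permanently. A short block and a long one could therefore leave quite different animals behind.

Would the planned measurements tell them apart? A juvenile can remain motile on its differentiated tissues after losing its stem cells, so viability would not. Body area changes with cell enlargement, gut filling and contraction, and an average could hide a few recovering worms among many arrested ones. The single mass spec booking could then be spent comparing two paused groups.

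Other worries are smaller. Age-matched controls cover time in culture, although they will probably be larger, and daily replacement covers drug decay. Serum withdrawal may slow division, but it is brief and shared by every group. Residual drug should leave readily with repeated washes, since it is small and water soluble.

Could recovery simply run longer? The schedule prevents that, and waiting would not help if the neoblasts were gone. Exposure length is the thing that can move, and a shorter treatment frees days for recovery.

I would prepare the group with several washes and a return to 50% chicken serum, but set its timing with one pilot on about 150 juveniles before committing the rest. Compare two, four and seven days of hydroxyurea alongside untreated worms, giving an EdU pulse at the end of exposure and another, in separate worms, three days after washout. This needs access to a fluorescence microscope, and labelled nuclei should be counted worm by worm.

Use the longest exposure that suppresses labelling and then lets most individuals rebound towards control levels, applying it to both the paused and recovering groups. If seven days passes, keep your schedule. If none passes, run dividing against paused and leave out the claim of resumed division.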